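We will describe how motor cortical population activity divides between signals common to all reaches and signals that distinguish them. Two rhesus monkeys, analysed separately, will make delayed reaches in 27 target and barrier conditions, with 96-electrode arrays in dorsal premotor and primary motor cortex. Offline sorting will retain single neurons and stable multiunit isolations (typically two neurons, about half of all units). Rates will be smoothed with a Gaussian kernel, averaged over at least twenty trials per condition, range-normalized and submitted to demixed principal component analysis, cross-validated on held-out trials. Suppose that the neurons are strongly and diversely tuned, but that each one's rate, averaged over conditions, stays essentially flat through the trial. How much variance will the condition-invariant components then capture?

I start from what demixed PCA calls condition-invariant: each unit's time course averaged across conditions, after removing its overall mean. If those averages are flat, that part of the data contains essentially no variance, however strong the tuning.

Could multiunit isolations create some? Pooling two differently tuned neurons can weaken their tuning, but spikes add linearly, and two flat averages sum to another flat average. Cancellation could inflate the share of an existing common signal, but it would have to be nearly complete across the population to matter here, and half the units are single neurons. Smoothing and dividing each unit by a fixed range also preserve flatness.

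That leaves sampling noise. For independent noise, roughly one twenty-seventh of what survives trial averaging falls into the condition-invariant part. With twenty or more trials and strong tuning, that is a small share of an already small quantity, and it won't reproduce on held-out trials.

I therefore expect the condition-invariant components to capture almost no variance, roughly a percent or less, at the noise floor. Nearly all the reproducible variance will lie in the condition-dependent components, including condition-by-time interactions.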